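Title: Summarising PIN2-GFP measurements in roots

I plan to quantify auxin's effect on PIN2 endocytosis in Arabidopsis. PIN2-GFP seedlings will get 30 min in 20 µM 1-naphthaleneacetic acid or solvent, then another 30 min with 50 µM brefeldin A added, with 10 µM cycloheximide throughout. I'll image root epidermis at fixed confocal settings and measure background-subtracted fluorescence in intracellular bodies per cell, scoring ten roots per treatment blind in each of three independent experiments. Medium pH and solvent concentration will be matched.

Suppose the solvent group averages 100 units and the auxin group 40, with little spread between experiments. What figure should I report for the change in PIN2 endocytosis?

Report a 60% reduction in PIN2-GFP fluorescence in BFA bodies. This experiment cannot give you a figure for endocytosis.

Signal in those bodies depends both on PIN2 entering the cell and on BFA gathering the endosomes into structures large enough to score. If NAA weakens that gathering, the same amount of internalised PIN2 could remain scattered in small, dim compartments that are missed or subtracted as background. That would affect only the auxin group, push in exactly the direction you see, and could explain much or all of the drop. Cycloheximide removes newly made PIN2 from the picture, but neither it nor blinding and replication can separate these explanations.

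Run the same treatments on an endosomal marker such as VHA-a1-GFP to see whether aggregation itself changes. To measure uptake, work without BFA, for example by photoconverting PIN2-Dendra2 and following its loss from the plasma membrane and early appearance in endosomes, with and without NAA.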